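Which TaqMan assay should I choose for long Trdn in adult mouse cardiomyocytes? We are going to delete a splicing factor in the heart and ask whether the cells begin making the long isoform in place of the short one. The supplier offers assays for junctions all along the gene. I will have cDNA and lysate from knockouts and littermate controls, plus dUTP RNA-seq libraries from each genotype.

Most people would pick a junction near the 3′ end, since the annotation makes it look unique to the long isoform and the probe seems to add specificity. In mouse heart, expect that choice to overcount. Another sense RNA begins next to the internal promoter of the lncRNA Trdn-as and splices from an unannotated first exon onto those same distal exons. It has no open reading frame, yet your primers and probe would match it perfectly. Neither sequencing the product nor priming the RT by strand would separate it from the long mRNA. How much it inflates the result is not established.

Here is how I would choose.

1. Find the short isoform's terminal exon. Then place the Trdn-as promoter using cardiac open chromatin, H3K4me3 and H3K27ac tracks.
2. Your dUTP libraries are stranded, so display the sense reads and their junctions for each genotype. Next to the promoter, look for an exon with splices leaving for later Trdn exons and none entering from earlier ones. That identifies the internal RNA, and means the later exons are shared.
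3. Blot both genotypes for triadin. Your knockout might really make the long isoform, but higher distal signal alone could also mean more internal RNA. The blot tells you which protein is present.
4. Try an assay whose forward primer sits in an exon before the promoter and whose reverse sits in an exon after it that the short isoform lacks. The internal RNA has no site for that forward primer.
5. Validate it, because a sound design is not yet a working assay. Compare material that makes the long protein, such as skeletal muscle, with control heart that has the internal RNA but no long protein. The assay should separate them clearly.

Don't assume that an assay wholly before the promoter solves the problem. Polymerase pauses around exons 8–9 in mouse heart, so one confined there might pick up RNAs that stop early.

Order the assay that crosses the promoter, as a custom design if necessary, and judge the switch from the validated assay and the blot together.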